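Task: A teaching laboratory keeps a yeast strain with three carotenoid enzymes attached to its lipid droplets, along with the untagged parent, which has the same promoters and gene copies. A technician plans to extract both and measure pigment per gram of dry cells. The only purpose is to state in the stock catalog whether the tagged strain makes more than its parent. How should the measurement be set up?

Most people would simply grow the two strains together and compare their pigment, and here that is correct.

That comparison can mislead when the aim is to choose the most productive design. In some yeast pathways, a strain with several droplet-anchored enzymes can surpass its parent while making less than half as much as a strain with one well-chosen fusion. The outcome varies from lab to lab, so anyone selecting a design should check against the best single fusion. This catalog entry, however, asks only whether an existing strain exceeds its parent. Nothing a single fusion might yield would change that answer, so no new construct is needed.

Start three independent cultures of each strain at equal density in the same medium. Harvest them at the same time, extract them identically and divide the pigment in each extract by the dry cell mass. Calculate the mean and spread for each strain, then divide the tagged strain's mean by the parent's. Enter that ratio and its uncertainty in the catalog as the yield relative to the parent.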